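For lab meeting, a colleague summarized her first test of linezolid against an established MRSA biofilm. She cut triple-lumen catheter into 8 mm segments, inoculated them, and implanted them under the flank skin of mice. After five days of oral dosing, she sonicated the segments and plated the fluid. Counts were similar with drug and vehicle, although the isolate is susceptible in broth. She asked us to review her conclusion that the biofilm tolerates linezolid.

Counts like these can arise either because bacteria survive a drug or because little drug reaches them. Under the skin, nothing flows along a catheter's channels, and they become stopped with host tissue and immune cells. Bacteria inside may sit out the treatment and still appear on the plates after sonication. Her design cannot separate that shelter from tolerance.

She should repeat the work with segments cut along their length before inoculation, making sure that all three channels are exposed. Each segment, including controls, must lie open side down against the tissue, clear of its neighbors. At removal, she should note its orientation and any plugging.

The benefit of opening is not well quantified, so she should also include whole segments, with drug and vehicle groups for each shape. After averaging log10 CFU per animal, she can subtract the treated mean from the vehicle mean. A larger reduction on opened segments would point to poor access. Tolerance becomes more plausible if linezolid also fails on opened segments while a reference antibiotic works.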